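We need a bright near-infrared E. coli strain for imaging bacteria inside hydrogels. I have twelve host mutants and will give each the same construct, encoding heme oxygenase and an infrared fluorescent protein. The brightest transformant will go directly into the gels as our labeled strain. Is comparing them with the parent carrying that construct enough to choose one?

It is. An oxygenase construct can reverse the heme difference between a mutant and its parent, which matters when you want to infer what the gene does in cells without it. Your goal is brightness, and your chosen strain will keep the construct, so any interaction between the two is part of the performance you are selecting. Grow replicate transformants under your imaging conditions, subtract background, and compare fluorescence per cell at a matched time. Confirm the leaders from fresh colonies, and take the brightest one that grows well into the gels.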